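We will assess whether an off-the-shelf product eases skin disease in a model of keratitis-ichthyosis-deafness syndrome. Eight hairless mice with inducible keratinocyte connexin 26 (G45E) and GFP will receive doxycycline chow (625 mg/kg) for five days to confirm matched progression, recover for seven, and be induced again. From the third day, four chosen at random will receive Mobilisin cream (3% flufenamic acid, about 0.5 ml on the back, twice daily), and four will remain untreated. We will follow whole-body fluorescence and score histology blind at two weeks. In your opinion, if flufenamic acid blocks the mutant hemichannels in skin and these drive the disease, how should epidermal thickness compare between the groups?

The G45E mutation produces overactive hemichannels that disturb calcium handling and keratinocyte differentiation, leading to epidermal hyperplasia and hyperkeratosis. Treatment begins early in the second induction, so effective blockade should limit much of the thickening as it develops. The preliminary induction, random allocation and blind scoring make a large effect detectable even with four mice per group, provided each mouse counts as one observation.

The controls receive no cream, so the base could contribute some benefit. An emollient can soften scale and reduce fissuring, but it is unlikely to suppress most of the hyperplasia driven by a continuously induced mutant channel. Any such benefit would also run in the predicted direction, and would count towards the stated aim of assessing the product as sold. A base-only group would be needed to assign an exact share to flufenamic acid, but its absence does not change the prediction.

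Thickness should be measured at matched dorsal sites, with the living layers recorded separately from the stratum corneum. Fluorescence will probably fall alongside thickness, because there will be fewer GFP-expressing keratinocytes.

If the drug blocks the hemichannels and they drive the disease, the treated mice should have a clearly thinner epidermis than the untreated mice at two weeks, with less hyperkeratosis. It may remain thicker than normal, since expression continues and blockade is unlikely to be complete.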